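When does "blocked" mean zero? Methylation is supposed to protect DNA from the cutting enzyme Eco72I. Yet with only one strand methylated, very roughly half the DNA can be cut overnight, for unknown reasons. Only calibration with defined DNA reveals how much protection there is.

Similarly, a biotin-synthesis enzyme stripped of its catalytic serine can still support bacterial growth when overproduced. Cells need so little of the vitamin that feeble activity suffices, and the serine looks dispensable. Both experiments mislead when an impediment is presumed complete.

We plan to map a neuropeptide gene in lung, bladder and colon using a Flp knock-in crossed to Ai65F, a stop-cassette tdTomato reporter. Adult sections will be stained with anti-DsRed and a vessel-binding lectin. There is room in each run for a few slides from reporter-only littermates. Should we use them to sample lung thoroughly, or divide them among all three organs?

Sampling lung alone would leave the cassette trusted but untested elsewhere, and an incomplete block can yield a substantial signal. Like the methyl group or the missing serine, the cassette is the supposed off switch, while fluorescence replaces cutting or growth as the readout. Any escape would be wrongly credited to our gene.

Divide the slides. Ai65F can make reproducible tdTomato without Flp in tracheal, bladder and gut vessels while lung stays clean. The mechanism is unknown, and there is no inducer to turn down.

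1. Image every organ in reporter-only mice, matching copy number, staining and exposure.
2. Meanwhile, treat red visceral vessels as probable background.
3. Exclude shared labeling, and consider developmental expression only for Flp-dependent cells.
4. Check unlabeled cells for transcript in each tissue, because the cross can also miss most expressing cells.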